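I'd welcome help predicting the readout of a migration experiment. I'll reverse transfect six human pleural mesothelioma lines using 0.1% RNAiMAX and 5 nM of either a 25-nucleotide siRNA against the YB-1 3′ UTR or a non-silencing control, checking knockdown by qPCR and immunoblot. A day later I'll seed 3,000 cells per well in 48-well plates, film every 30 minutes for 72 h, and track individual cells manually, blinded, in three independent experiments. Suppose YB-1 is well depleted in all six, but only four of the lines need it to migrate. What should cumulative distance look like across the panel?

Single-cell tracking was developed for adherent cells that crawl separately on a flat surface and remain distinguishable between frames. Pleural mesothelioma lines generally have these properties, although epithelioid lines may form islands and move less. Seeding 3,000 cells on roughly 1 cm² leaves ample space, and at typical speeds of tens of micrometres per hour or less, a cell moves no more than about its own length between frames. Even three doublings should leave most wells trackable. Late crowding might slow the controls somewhat, but it is unlikely to erase a difference accumulated earlier.

Transient knockdown also relies on silencing outlasting the observation. Filming ends about four days after transfection, which is within the usual useful period for siRNA. Residual protein early on, or some recovery late, would soften the separation without reversing it.

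YB-1 loss can also impair growth or survival, and a 25-nucleotide duplex can provoke innate RNA sensing in some cells. Either could slow a line that does not need YB-1 for movement. However, 5 nM siRNA with 0.1% lipid is a mild exposure, and tracking measures movement per cell, so reduced proliferation does not itself shorten the path as it would delay scratch closure. Substantial sickness would be needed and should be visible in the films. Comparing viable cells over equal durations prevents truncated tracks from imitating slow migration.

Cumulative distance should therefore rise steadily in every line, but with a shallower slope after knockdown in the four dependent lines, giving a widening gap and a lower total at 72 hours. In the other two, the knockdown and control curves should roughly overlap despite equally good depletion. Baseline distances may differ considerably, so each line should be compared with its own non-silencing control.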